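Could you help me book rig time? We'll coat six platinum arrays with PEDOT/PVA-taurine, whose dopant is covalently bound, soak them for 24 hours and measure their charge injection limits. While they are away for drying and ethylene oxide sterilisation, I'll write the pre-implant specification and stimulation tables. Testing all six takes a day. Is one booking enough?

Dopant washing out during the soak is the usual concern, but yours is anchored. What affects the calendar is that you would fix a specification while the parts are still being processed. Treatment can change a material, leaving everything calculated from earlier readings out of date. Your tables would inherit such readings, and with this coating they would probably allow too much charge.

Book two days. Although the evidence is sparse and the reason uncertain, you should expect drying and ethylene oxide to reduce the injection limit. Put the second day after aeration and full rehydration, and don't shorten it to a voltammetry check, since charge storage capacity can look intact at first.

Pulse the same six arrays at the same phase width, up to −0.6 V against Ag/AgCl after subtracting access voltage. Each array's after-to-before ratio gives its loss. Write the specification only then, taking its expected values and tolerances from the second day.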